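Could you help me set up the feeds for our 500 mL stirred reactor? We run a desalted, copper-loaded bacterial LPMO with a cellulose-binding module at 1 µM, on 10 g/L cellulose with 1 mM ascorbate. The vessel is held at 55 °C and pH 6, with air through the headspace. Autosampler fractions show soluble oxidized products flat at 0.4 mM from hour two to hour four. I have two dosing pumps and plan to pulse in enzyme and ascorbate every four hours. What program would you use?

First find out whether the enzyme pump alone will do the job. Your product accounts for only about 40% of the ascorbate, and the enzyme may have died with reducing power still available. In that case an ascorbate pulse can cost you yield, probably through peroxide damage to the incoming LPMO.

At hour four, withdraw well-mixed slurry into five aerated vessels at 55 °C. Leave one as a control. Give the others 1 µM enzyme, 1 mM ascorbate, both of these, or 10 g/L cellulose with 1 mM ascorbate. Run them for about 20 hours, then filter, digest the filtrates with endoglucanase and chromatograph the oxidized dimers and trimers. Correct for added volume and subtract the control.

If enzyme alone restarts production and does at least as well as the combination, program a 0.5 µmol enzyme pulse and leave the second pump off. Use both pumps only if the combination wins.

Retest before each later pulse, because the reductant will run out eventually. The evidence is limited to a few conditions, and aeration differs between vessels, so confirm the choice in the reactor.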